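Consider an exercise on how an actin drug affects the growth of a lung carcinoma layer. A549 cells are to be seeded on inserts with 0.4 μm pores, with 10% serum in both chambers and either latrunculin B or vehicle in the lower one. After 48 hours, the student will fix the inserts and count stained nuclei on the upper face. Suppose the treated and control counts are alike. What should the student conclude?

A hasty result from an insert experiment can say that a drug did nothing when the affected cells have simply left the membrane. This happens in migration assays on 8 μm inserts that run for one to three days with serum on both sides. Human carcinoma cells pass through the pores and drop into the lower well. Latrunculin B in that well raises the number on its floor, and it can do so without changing the underside count. Such assays need a floor count as well.

Every cell lost by that route must first get through the membrane. The pores in this exercise are 0.4 μm wide, far too narrow for a carcinoma cell and its nucleus. However the drug affects movement or anchoring, the cells cannot reach the lower chamber, and the upper face is the right place to measure the layer.

The student should count the nuclei as planned, discard the lower plate, and report no detectable difference in attached cell number at 48 hours.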